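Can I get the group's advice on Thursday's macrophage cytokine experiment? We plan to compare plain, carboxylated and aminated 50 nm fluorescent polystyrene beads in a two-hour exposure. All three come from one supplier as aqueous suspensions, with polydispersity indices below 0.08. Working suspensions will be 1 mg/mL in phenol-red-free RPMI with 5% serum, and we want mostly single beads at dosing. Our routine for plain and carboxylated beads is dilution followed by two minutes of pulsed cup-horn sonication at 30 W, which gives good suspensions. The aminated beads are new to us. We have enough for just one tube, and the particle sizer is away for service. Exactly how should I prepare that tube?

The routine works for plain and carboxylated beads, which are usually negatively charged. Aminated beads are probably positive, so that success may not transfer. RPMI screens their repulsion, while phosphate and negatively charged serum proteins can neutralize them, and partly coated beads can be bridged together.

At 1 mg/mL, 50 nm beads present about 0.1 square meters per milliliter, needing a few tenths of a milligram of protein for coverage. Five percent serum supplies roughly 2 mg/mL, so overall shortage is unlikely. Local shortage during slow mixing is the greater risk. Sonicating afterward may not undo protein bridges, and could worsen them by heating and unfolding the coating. That mechanism is only a possibility, so the more useful question is whether these beads need sonication at all. They come as a liquid suspension with a polydispersity below 0.08, meaning that they are already well separated. An energetic treatment offers little benefit, and any clumps it created could settle onto the macrophages and pass for an effect of surface chemistry.

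The stated facts cannot tell me how the beads will actually respond. A small amount of experimental evidence suggests an answer: sonication can clump aminated polystyrene in serum medium even at settings that work for other beads, whereas vortexing usually leaves it mostly single for a while, despite the loss of charge. Light scattering on one aliquot treated each way would reveal the difference when more material and the sizer are available.

For this tube, I would skip sonication entirely. Immediately before dosing, add the stock in a steady stream to vortexing complete medium, giving 1 mg/mL beads and 5% serum, mix briefly, and put it on the cells. Keep your established routine for the other two types, and record the difference in handling. I am fairly confident of mostly single beads at dosing, though less sure they would remain so over a much longer exposure.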